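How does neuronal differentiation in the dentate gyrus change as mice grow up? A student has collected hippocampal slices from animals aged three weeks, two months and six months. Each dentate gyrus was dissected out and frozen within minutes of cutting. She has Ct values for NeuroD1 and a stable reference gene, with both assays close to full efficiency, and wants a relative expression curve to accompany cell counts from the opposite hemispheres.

The natural first step is to normalize NeuroD1 to the reference and compare ages. Whether that works follows from where the signal originates.

A lysate sums transcripts over all its cells. The total reflects differentiating progenitors only insofar as expression keeps its normal relationship to cell stage. In cultured postnatal slices, bulk NeuroD1 can stay level for two weeks while granule cell production drops about 90%, perhaps because maturing cells fail to silence it, though that is untested. Untreated cultures therefore call for DCX and Hes5.

Her tissue was frozen within minutes, so its RNA reflects expression in the animal. There was no culture period in which that mismatch could develop, and the ordinary calculation applies.

Each cycle doubles the product, so starting abundance is proportional to 2^−Ct. Dividing target by reference gives a quantity proportional to 2^−ΔCt, where ΔCt is NeuroD1 Ct minus reference Ct. Scaling to the youngest group gives a percentage of 100 × 2^−(ΔCt − mean three-week ΔCt).

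She should calculate this for each mouse and plot it as relative expression beside her cell counts, as intended.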